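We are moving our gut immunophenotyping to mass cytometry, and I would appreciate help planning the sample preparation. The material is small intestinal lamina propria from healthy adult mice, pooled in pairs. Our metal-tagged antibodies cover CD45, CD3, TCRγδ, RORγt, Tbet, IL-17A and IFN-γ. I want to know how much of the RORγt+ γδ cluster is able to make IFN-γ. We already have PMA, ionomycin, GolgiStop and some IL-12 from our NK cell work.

Order mouse IL-23. Whatever the detector, this cluster will look nearly IFN-γ-negative after PMA/ionomycin alone, and IL-12 priming will underrepresent cells that make IL-17A and IFN-γ together.

Start with 3 hours in 40 ng/mL IL-23 at 37°C, leaving secretion unblocked. Add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop, wait 3.5 hours, and stain. Sum the cluster's IFN-γ single- and double-producer percentages, then subtract the GolgiStop-only value. Support for preferring IL-23 is still modest, so prime a matched aliquot with your IL-12 at 20 ng/mL to gauge the difference.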